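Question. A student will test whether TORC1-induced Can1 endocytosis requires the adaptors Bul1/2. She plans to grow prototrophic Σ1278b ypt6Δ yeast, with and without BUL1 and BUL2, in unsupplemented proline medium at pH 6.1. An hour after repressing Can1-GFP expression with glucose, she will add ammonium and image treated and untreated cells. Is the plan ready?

Model answer. Recycling could return Can1 to the surface and hide its endocytosis, but ypt6Δ blocks that return.

A deletion judged by its endpoint can also mislead when another process accomplishes the same thing, much as an uncoordinated mouse achieves a normal beam-crossing time by crawling. That requires an alternative to be active during the experiment. Proline-grown cells raise the question because, given cycloheximide, they internalise Can1 without Art1 or Bul1/2, by unknown means, making Bul1/2 seem irrelevant.

This plan, however, contains no cycloheximide. Its stimulus is ammonium, and the endocytosis that ammonium causes in proline-grown cells depends on Bul1/2, so nothing will cover for their loss.

She should proceed as written, dividing mean membrane intensity by mean internal intensity for each cell. Ammonium should lower the ratio in the ypt6Δ parent, and leave it high in cells also lacking Bul1/2.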